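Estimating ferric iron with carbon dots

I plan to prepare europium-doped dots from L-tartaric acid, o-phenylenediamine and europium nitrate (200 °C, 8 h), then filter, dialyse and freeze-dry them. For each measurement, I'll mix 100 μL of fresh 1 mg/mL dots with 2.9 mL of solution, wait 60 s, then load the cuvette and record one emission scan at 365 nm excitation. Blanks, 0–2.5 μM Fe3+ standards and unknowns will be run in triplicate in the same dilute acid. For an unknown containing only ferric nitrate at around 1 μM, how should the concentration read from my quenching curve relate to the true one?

The curve should return about the true concentration. The unknown lies well inside the standard range, contains no competing quencher, and shares the same dilute acid, so pH and iron speciation should match those of the standards. Adding the dots dilutes every solution by the same factor, 2.9/3.0, which needs no correction if standards and unknowns are both expressed as concentrations before mixing.

Bleaching by the 365 nm light could in principle dim the dots and be read as extra iron. For that to bias the result, though, the unknown would have to receive appreciably more light than the standards. Each measurement uses a fresh portion of dots, spends its 60 s wait outside the beam, and is illuminated for just one scan. Carbon dots generally bleach very little during such a brief fluorimeter exposure. Any small loss also occurs in the blanks and standards, so a shared fractional loss cancels in the ratio of blank to sample intensity, F₀/F. There is no repeated illumination through which an error could accumulate.

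The straightforward reading holds. Plot F₀/F against the standard concentrations and interpolate the mean for the unknown. It should read about 1 μM, agreeing with the true value within the scatter of your triplicates and calibration fit, with no systematic shift expected in either direction.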